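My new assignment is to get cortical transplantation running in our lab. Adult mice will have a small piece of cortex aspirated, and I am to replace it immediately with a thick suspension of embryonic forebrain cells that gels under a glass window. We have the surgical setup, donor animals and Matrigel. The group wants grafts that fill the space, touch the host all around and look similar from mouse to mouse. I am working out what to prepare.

The dilution is my main decision. Following the general firm-gel rule of 3-4 mg/mL would push me toward half Matrigel. Here, though, even a third or a quarter can produce unpredictable sizes and gaps at the wall. I'll begin with 1 part Matrigel to 4 parts medium, around 2 mg/mL, which should set and retain the cells. A 1:5 mix is likely to yield smaller grafts, though perhaps with more vessels per area.

I'll record the lot's protein concentration and resuspend cold at about 500,000 cells/µL. After rinsing until bleeding stops, I'll deliver π × radius² × depth, plus roughly 0.5 µL as the tissue absorbs fluid. Then I'll wait 10-30 minutes before fitting the coverslip. If it's still runny at ten, it may just need longer.

The evidence is thin and other labs don't all agree, so my first animals will get 1:3, 1:4 or 1:5. At two weeks I'll compare area, variability, gaps and cell distribution, and check vessels against the opposite hemisphere. If grafts set but leave gaps, I'll try diluting first.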